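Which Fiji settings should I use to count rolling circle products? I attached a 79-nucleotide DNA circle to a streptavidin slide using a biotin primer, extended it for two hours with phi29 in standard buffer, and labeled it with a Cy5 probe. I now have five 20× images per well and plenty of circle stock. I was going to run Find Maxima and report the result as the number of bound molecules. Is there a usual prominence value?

That number would leave out some molecules and include others more than once. Products grown on streptavidin glass in standard buffer lie spread out, with weak fluorescence and several local maxima. Raising the prominence loses the dim ones, while lowering it breaks single products into multiple hits.

The fix is to rerun the slide with 15% PEG 4000 during amplification. Combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 at 10 U/µl and 27.75 µl of water. Keep it sealed and humid at 37 °C for two hours, wash twice, and label. Each bound circle should then appear as roughly one bright, round dot, which keeps its shape after washing. Don't substitute compaction oligos, as you will get many fewer dots.

Your slides could have a different optimum, so include wells at 0, 10 and 20% too. To validate the count, scale it to the whole well and compare it with input minus unbound circles, measured by junction-spanning digital PCR.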